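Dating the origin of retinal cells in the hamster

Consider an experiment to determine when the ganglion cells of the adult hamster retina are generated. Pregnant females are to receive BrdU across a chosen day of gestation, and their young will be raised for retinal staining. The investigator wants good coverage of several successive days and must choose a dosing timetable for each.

Such labels arise when cells copy DNA within hours of a pulse, which encourages frequent dosing every day. Yet in ICR mice, four-hourly EdU at embryonic days E10.5–E11.5 lets over half the pups mature, while frequent dosing a day later, probably identically spaced, leaves almost all stillborn or abandoned. There, four 15 mg/kg injections six hours apart yield adults. Hamsters given BrdU may respond differently, so treat six-hour spacing as a starting point. For each day, randomize a few concurrent dams to the planned schedule or no injections, compare pups weaned per pregnant dam, and adjust before committing the cohort.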